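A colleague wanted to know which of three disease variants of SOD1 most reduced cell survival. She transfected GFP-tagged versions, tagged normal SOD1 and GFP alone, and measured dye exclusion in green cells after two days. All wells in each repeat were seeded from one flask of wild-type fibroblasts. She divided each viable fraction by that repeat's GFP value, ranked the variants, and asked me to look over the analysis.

Her calculation is sound. Dividing by a tag becomes misleading when lines differ in protein quality control and the tag kills more cells in one of them, because the unequal denominators conceal that line's vulnerability. She used a single wild-type line, so every variant within a repeat shares one denominator, which cannot alter their order. I told her to keep V(variant)/V(GFP), where V is the viable fraction, show the spread between repeats, and compare each variant with normal SOD1 to judge the effect of its mutation.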